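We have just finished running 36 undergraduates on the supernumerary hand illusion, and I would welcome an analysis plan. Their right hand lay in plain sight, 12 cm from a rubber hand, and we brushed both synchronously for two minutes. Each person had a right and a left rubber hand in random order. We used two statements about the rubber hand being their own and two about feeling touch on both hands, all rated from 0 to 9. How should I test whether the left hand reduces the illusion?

Build your primary score from the two ownership statements only. Average them per person and condition, then compare right with left using a paired t-test on 35 degrees of freedom.

Leave the touch statements out of that score. Your students may report double touch nearly as strongly with the left hand despite owning it less, so a four-item mean could miss a real effect. Such reports would indicate neither ownership nor a faulty control. Give the touch difference its own confidence interval, as existing evidence is too sparse to exclude a small decline.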